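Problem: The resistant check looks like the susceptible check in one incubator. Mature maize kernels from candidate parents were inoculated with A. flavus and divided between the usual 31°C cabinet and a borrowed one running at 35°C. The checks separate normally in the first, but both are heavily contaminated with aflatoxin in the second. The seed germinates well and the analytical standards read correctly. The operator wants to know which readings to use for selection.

Likely cause: Heat may have disabled the kernels' resistance. The fungus remains capable of heavy contamination at 35°C, so even a large advantage at 31°C can be lost entirely. Discarding the warmer batch would hide the weakness that matters most in hot storage.

Action: Keep both sets of readings. Separation of the checks at 31°C shows that the assay works. Repeat every finalist at both temperatures concurrently, using the same moisture, isolate and incubation time, until you have two runs with three or more replicates each. Compare log toxin values within each temperature, and choose parents whose highest mean is lowest. If every candidate fails in the warm cabinet, widen the search.

Confirmation: Put killed kernels in both cabinets. A rise in toxin with heat that is confined to living kernels points to failing host resistance. Low toxin even in killed kernels suggests that the fungus was suppressed. Autoclaving can also damage surface wax and cuticle, so this control cannot single out the embryo's role. The mechanism and frequency of heat failure remain uncertain.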